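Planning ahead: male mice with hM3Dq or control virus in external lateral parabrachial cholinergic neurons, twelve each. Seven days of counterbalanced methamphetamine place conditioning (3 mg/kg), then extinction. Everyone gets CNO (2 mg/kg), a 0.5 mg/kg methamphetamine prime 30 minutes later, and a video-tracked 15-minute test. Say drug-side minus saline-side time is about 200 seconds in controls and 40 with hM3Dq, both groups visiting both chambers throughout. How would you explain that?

I'd read that as activation of these parabrachial cholinergic neurons suppressing methamphetamine-primed reinstatement of place preference. The controls return to the drug-paired side after the prime, while the hM3Dq mice show about 160 seconds less preference, a reduction of roughly 80%, assuming the difference holds up against the variation among your twelve mice per group.

I did wonder about movement, since parabrachial stimulation can change activity and the prime is a stimulant. To distort chamber times that much, though, a motor effect would have to stop the mice from expressing a choice, for example by leaving them immobile wherever they first settled. Yours keep visiting both chambers throughout the test. Your score is also a difference in time between sides, and a mouse that walks more slowly can still spend most of its time on the side it prefers. Ignoring any middle compartment, the controls split their 900 seconds about 550 to 350 and the hM3Dq mice about 470 to 430. A general change in speed applies in both chambers, and counterbalancing keeps any liking for one particular chamber from lining up with the drug side. So movement is an unlikely explanation, and your tracking already provides distance and crossings to report alongside preference.

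The rest of the design supports the same reading. Both groups receive virus, CNO and the prime, so effects of CNO itself, or of the clozapine formed from it, are shared. Giving CNO 30 minutes ahead also means the receptor should be active during the test. Because activation comes after conditioning and extinction, the effect is on the return of the learned preference.

I'd plot each mouse's score after extinction and after priming, and test the group-by-session interaction. The expected picture is a clear rebound in controls and little rebound with hM3Dq.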